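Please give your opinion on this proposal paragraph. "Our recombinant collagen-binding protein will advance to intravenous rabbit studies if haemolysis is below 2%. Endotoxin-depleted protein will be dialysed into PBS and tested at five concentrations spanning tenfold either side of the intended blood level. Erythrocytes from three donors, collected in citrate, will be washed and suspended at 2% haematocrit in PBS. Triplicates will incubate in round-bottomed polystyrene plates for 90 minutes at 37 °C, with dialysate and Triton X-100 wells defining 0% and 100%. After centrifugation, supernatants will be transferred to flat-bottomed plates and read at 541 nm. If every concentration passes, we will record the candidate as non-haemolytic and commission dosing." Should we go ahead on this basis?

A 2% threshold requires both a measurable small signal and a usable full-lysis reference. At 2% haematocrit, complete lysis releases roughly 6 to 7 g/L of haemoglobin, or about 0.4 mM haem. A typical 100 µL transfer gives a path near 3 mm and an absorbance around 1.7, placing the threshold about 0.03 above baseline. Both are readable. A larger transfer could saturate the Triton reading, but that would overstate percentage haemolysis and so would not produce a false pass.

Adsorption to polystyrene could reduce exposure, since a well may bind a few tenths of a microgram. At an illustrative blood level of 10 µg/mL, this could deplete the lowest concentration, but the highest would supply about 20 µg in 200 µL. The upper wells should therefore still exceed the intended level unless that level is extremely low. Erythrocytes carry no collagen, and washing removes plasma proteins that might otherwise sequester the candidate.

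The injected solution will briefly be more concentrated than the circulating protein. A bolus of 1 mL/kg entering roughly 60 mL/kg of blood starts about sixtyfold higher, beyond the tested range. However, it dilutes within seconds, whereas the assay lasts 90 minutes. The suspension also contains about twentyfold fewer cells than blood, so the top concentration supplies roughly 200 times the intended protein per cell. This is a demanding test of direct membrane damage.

Exposure is therefore adequate, but is the zero reliable to within 0.03 absorbance units? Dialysate matches the buffer, yet those wells alone lack added protein, and equal background lysis is only assumed.

Calculation cannot say whether this matters. Limited experimental evidence on washed red cells indicates that protein-free PBS can cause visible lysis over such an incubation, whereas albumin suppresses it. A candidate that protects similarly could cause more than 2% lysis of its own and still read no higher than dialysate. The size of this gap is uncertain and must be measured locally.

The proposal should not proceed as written. BSA in the same buffer, matched at each dose, should define 0%, with dialysate run alongside to reveal any excess background. Dosing should be commissioned only if all five concentrations remain below 2% against that baseline.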